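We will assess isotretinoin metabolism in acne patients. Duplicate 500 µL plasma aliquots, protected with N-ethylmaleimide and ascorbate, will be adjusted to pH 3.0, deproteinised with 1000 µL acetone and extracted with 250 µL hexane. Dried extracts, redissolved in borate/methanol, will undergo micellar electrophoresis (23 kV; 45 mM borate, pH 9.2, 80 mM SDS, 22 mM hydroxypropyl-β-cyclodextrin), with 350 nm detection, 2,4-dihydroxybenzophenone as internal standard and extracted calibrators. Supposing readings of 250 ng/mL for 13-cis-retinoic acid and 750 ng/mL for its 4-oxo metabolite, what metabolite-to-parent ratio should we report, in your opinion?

My first thought is whether other plasma retinoids could inflate either peak. Retinal and retinyl acetate are normally too scarce to matter against hundreds of nanograms per millilitre. Retinol deserves more attention, since it circulates at roughly 500 ng/mL, extracts into hexane and still absorbs at 350 nm, so complete overlap would distort the ratio. At pH 9.2, though, retinol is neutral and strongly associated with the micelles, while the retinoic acids are anions that partition differently between buffer, SDS and cyclodextrin. I have no particular reason to expect co-migration, and a pretreatment plasma sample would readily show it. Endogenous retinoic acids, at a few ng/mL, would contribute only around one percent.

I also wonder about recovery, because the more polar 4-oxo metabolite will enter a small volume of hexane less readily than its parent, and the internal standard cannot track both perfectly. However, pH 3.0 keeps both acids largely uncharged, and calibrators extracted the same way build each compound's recovery and absorbance into its own curve. Only a recovery difference between calibrators and patient samples would bias the result, and with plasma-based calibrators I would expect that to be small.

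I would therefore report a 4-oxo-metabolite-to-parent ratio of 3.0 by mass concentration, from 750 divided by 250. If you prefer a molar ratio, molecular weights of about 314.4 and 300.4 give 2.9, so state which basis you use. A roughly threefold excess of metabolite is entirely plausible during continued isotretinoin treatment.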